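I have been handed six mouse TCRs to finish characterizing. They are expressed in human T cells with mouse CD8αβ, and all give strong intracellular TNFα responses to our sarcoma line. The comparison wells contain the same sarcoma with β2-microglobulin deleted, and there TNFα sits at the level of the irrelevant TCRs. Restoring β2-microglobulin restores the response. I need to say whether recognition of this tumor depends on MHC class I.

The usual approach is to read flat TNFα as a lack of recognition, and its flaw is that weak stimulation can leave cytokine near background while the cells still degranulate. That matters when clearing TCRs against normal cells such as splenocytes, which probably display small amounts of self-antigen. For that job I would need CD107a.

Is that what I have here? My negative targets are tumor cells without β2-microglobulin. Their class I presentation has been disabled on purpose, and I am asking whether an already strong response disappears with it. Nothing in that conclusion rests on detecting a faint response to normal tissue, so TNFα will do.

I will check surface class I on all three lines and gate on live human cells carrying the introduced TCR and coreceptor. For each target, I will subtract the higher of the medium and irrelevant-TCR values. If loss and rescue hold across replicates, I will report that tumor recognition depends on class I, with no extra staining. Whether these receptors spare healthy cells is a separate question.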